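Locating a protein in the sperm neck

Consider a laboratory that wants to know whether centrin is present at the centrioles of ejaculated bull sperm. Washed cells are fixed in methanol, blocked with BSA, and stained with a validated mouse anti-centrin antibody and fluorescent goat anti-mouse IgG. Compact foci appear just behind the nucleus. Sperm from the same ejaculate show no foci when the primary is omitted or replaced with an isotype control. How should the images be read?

The foci can be read as centrin staining, and the goat secondary should be kept. A similar picture would deserve suspicion in mature Drosophila melanogaster sperm, where goat and donkey IgG conjugates commonly attach to the centriolar region on their own. Work on those cells is better done with VHH nanobodies or chicken IgY. The present cells come from cattle, however, and the behavior of fly sperm is no ground for abandoning IgG in another species. The routine controls were also made on the very cell type under study, and they are empty.

The work therefore continues in the normal way. Acquire stained and control slides at the same exposure, avoiding saturation. Use a DNA stain and a transmitted-light image to find the junction of head and tail, and record the position of each focus relative to it. Choose cells without looking at the centrin channel, count the proportion with neck labeling, and repeat with other bulls. If the protein must be assigned to a particular centriole, add an established marker and image at higher resolution.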